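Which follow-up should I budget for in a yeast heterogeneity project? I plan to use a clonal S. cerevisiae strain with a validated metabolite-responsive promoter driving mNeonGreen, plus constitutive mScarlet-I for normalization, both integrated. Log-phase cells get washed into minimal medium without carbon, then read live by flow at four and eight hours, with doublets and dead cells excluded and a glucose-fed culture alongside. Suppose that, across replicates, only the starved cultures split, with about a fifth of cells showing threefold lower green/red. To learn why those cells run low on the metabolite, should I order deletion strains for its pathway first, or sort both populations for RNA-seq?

Both follow-ups assume that the ratio reports promoter activity, so I would first ask whether it can move that far. Integration rules out plasmid loss, your gates handle doublets and dead cells, and a reproducible fifth of the population within hours is far too many for new mutants.

Unless you added a degron, both proteins are long-lived and cleared mainly by growth. A threefold fall after promoter shutoff needs about 1.6 doublings with continued red synthesis, yet cells without carbon barely divide and translation drops sharply within minutes. The other four fifths could have tripled their green, but that is also demanding without fuel, unless the starting signal was very low. Late maturation of existing red protein should shift the ratio by only tens of percent, and in most cells.

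That points me toward a change in the brightness of protein already present. Yeast need ATP to pump out protons, and ordinary minimal medium is acidic. During starvation, cytosolic pH falls from above 7 toward 6, and cells that lose pH control could approach the medium's value while still excluding a viability dye. With a pKa near 5.7, mNeonGreen would dim substantially there, while mScarlet-I is somewhat more resistant. Their pKa gap is modest, so I am unsure that acidity explains the entire threefold difference, but it acts quickly and needs no synthesis. Your fed control would miss it because those cells maintain their pH.

I therefore suspect that the low cells are an acidified subpopulation, and would order neither deletions nor RNA-seq yet. Budget for rereading the starved sample after clamping it near pH 7.5 in buffer with ionophores or gentle permeabilization, inspecting green and red separately. If the populations merge within minutes, the split gives no evidence of a metabolite shortage. If it survives, sort both and measure the metabolite directly before paying for sequencing.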